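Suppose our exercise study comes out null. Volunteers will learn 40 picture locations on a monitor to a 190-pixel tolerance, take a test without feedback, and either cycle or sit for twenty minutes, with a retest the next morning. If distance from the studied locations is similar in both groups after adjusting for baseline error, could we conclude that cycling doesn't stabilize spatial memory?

Your tolerance lets the thing remembered differ from the thing shown. A treatment that supplies no new information would presumably preserve the former, flaws included, while your score refers to the latter.

A cyclist might put a picture in exactly the same place twice, 100 pixels off, while a seated volunteer starts equally far off and strays 45 pixels sideways. Their final errors, 100 and about 110, look much alike, and their baseline errors are identical. Your null could therefore conceal real stabilization.

Plan to measure each morning placement's distance from that person's baseline placement too, omitting likely baseline guesses. With groups pooled, verify that this drift averages below final error for most volunteers, and stay with error if not. Otherwise, compare drift between groups, where stabilization should appear as smaller values in cyclists, and report both outcomes with confidence intervals.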